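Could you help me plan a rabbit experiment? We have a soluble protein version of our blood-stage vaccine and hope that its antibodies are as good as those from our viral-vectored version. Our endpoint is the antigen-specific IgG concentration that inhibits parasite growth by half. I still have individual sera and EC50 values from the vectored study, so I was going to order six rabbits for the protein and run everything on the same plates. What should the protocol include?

Each EC50 arises from an animal making antibodies and an assay measuring them. Shared plates control only the measurement. Cohorts given an identical vaccine can differ two- to threefold in potency per microgram of specific IgG, enough to create or conceal a vaccine difference. Your essential addition is therefore a freshly immunized vectored group. The evidence is limited and the cause unknown, but matching breed and schedule is not a proven safeguard.

1. Randomize one batch among the protein, the original vectored regimen and negative controls. Use one facility, one period and equal intervals from last dose to bleed.
2. Set an equivalence margin beforehand. With n rabbits per group and a between-animal standard deviation s of log EC50, the confidence half-width is t × s × √(2/n), where t is Student's critical value. Keep this well below the log of your margin.
3. Quantify all samples together against the same tag-free antigen. Convert ELISA units to mass by regression against affinity-purified specific IgG.
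4. Titrate every rabbit's purified IgG, balancing groups across plates. Include individual old samples as a bridging group, never pooled with the fresh comparator.
5. Multiply each well's total IgG concentration by that rabbit's specific-to-total ratio. Fit a four-parameter logistic curve against log concentration and interpolate one EC50 per animal. Report lower bounds for animals that never approach 50% inhibition.
6. Calculate the geometric mean EC50 ratio and its confidence interval using only the concurrent groups. Claim equivalence only if the interval lies inside your margin.
7. Compare the old samples with their original results, where disagreement suggests drift or storage damage. If they agree, compare them with the fresh vectored group, where a gap suggests a cohort or vaccine-lot effect.

If you cannot immunize a concurrent comparator, label the comparison exploratory.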